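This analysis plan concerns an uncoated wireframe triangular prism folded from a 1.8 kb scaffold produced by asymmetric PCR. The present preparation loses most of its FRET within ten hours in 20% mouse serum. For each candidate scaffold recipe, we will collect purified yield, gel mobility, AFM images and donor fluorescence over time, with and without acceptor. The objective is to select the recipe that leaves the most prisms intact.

FRET declines as nucleases cut the prism and its dyes separate. Phosphorothioate linkages in the scaffold slow this cutting, but too many cause misfolding, which makes digestion easy again. Because that happens while synthesis remains productive, yield will not be a selection criterion.

Candidates will contain 0, 10, 15, 20 or 35% α-thio-dNTPs, applied equally across bases at 200 µM total each. These percentages refer to the mixture, not to incorporation. The default is 20%, since 15–20% is expected to give about twice the unmodified survival. Folding is likely to deteriorate by 35%, and 50% is omitted because it assembles badly.

Any candidate showing more unfolded scaffold than the control by AFM will be dropped in favour of lower substitution. We will not attempt rescue with additional staples.

Using one serum lot, we will calculate E = 1 − I_DA/I_D from donor intensities with and without acceptor. A final DNase digestion supplies the baseline. Well-folded candidates will be ranked by (E − E_digested)/(E_initial − E_digested) at ten hours. Replicates are needed because the expected optimum derives from a single geometry, and conclusions will cover only the labelled region.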